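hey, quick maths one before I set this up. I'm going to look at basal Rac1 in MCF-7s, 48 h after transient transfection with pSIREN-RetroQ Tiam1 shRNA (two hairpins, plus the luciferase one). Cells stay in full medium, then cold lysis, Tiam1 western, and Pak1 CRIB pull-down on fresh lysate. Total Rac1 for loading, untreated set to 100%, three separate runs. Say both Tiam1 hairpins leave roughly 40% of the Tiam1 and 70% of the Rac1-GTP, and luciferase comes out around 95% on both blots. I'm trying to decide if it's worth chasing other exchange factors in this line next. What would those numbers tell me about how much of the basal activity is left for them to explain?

Roughly half of the basal activity would be left to explain, so yes, other exchange factors would be worth chasing. It's less than the 70% on the blot because some of that signal is still being driven by the Tiam1 you didn't remove.

Start by comparing with the luciferase hairpin. Tiam1 is at 40/95, or about 42%, and Rac1-GTP is at 70/95, or about 74%. Removing 58% of the Tiam1 has therefore cost you 26% of the active Rac1. If activity scales with the amount of Tiam1, removing all of it would cost 26/58, or about 45%, leaving about 55% for everything else. Untransfected cells in the dish dilute both drops alike, so that ratio already allows for them reasonably well.

Could transfection, or just expressing a hairpin, be lowering Tiam1 and Rac1-GTP by itself? If so, the luciferase cells would show it, since they get the same vector and treatment. They're down only 5%, which is within ordinary blot noise and is already taken out of the sum above. With two different Tiam1 hairpins also agreeing, you can credit the drop to Tiam1.

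Treat the 55% as a rough estimate. It assumes a proportional response, and Tiam1's true share would be larger if the leftover protein does more than its share of the work or other factors compensate. Pull-downs aren't very precise either. Moving your Rac1-GTP figure ten points either way shifts the remainder to somewhere between about 35% and 75%, so do the calculation for each of the three runs and look at the spread.

On those numbers, Tiam1 is a substantial contributor in full medium, with plenty of room for others. I'd see which Rac exchange factors your MCF-7s express, with P-Rex1 and Vav3 as sensible first candidates, then knock them down alone and together with Tiam1.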